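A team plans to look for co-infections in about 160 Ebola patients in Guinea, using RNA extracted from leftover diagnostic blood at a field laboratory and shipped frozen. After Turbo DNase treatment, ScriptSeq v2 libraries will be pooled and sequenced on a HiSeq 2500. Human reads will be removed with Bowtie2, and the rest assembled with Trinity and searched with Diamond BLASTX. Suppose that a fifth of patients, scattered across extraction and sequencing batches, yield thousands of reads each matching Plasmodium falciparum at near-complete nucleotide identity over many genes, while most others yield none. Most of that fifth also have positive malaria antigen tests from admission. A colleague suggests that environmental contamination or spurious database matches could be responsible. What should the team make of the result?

Your colleague's suggestion can be tested by following the RNA from the patient onwards. P. falciparum lives in red cells and is rich in transcripts, so infected blood is an ample source. It has no environmental reservoir that would seed tubes, and it is not a usual reagent contaminant. Extraction, shipping and DNase treatment can lose material, particularly if plasma was used, but cannot create parasite sequence.

The realistic stray source is another patient, through carryover during extraction or index misassignment in the pool. That would generally leave small numbers of reads tied to strongly positive neighbours or particular batches. To explain your result, it would have to deliver thousands of reads across batches, spare most samples, and favour people whose antigen tests were positive before any RNA was extracted. That is not credible.

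Next, some human reads will escape Bowtie2, and low-complexity sequence can match the AT-rich parasite genome or contaminated database entries. Such hits would concentrate in a few sequences and appear in most patients. Near-complete nucleotide identity across many genes in a distinct subset does not fit.

The team should read this as real P. falciparum co-infection in about a fifth of patients, which is quite plausible in Guinea. The few antigen-negative cases could reflect test sensitivity, and antigen can also persist after parasites clear. Because light infections may be lost along the way, the proportion could be somewhat higher, and the reads alone do not show whether malaria contributed to a patient's illness.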